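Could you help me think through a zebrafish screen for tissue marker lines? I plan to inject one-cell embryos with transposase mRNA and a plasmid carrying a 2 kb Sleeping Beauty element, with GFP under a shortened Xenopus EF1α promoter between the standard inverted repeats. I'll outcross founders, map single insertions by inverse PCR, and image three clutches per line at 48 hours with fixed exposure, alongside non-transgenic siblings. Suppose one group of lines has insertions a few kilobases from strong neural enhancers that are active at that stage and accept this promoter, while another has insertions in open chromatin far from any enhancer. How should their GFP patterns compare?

GFP fluorescence at 48 hours reflects accumulated transcription from the shortened EF1α promoter, combining its basal activity with any input from surrounding DNA. Open chromatin permits transcription but does not itself supply a tissue pattern. An active, compatible enhancer a few kilobases away is well within ordinary working range.

One concern is that the inverted repeats might insulate the reporter. If they did, both groups would show similar basal fluorescence regardless of their neighbours. However, these repeats are roughly 230 base pairs long and serve as transposase binding sites, and they are not effective enhancer blockers. Sleeping Beauty insertions are subject to position effects, which is why the element works in enhancer traps. Blocking would have to be nearly complete to hide a strong nearby enhancer, and there is no good reason to expect that.

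A second concern is that other fluorescence could mimic or obscure a neural pattern. Non-transgenic siblings reveal yolk and pigment cell autofluorescence, while outcrossing removes the mosaic plasmid expression of injected embryos. Basal promoter activity, or residual maternal GFP from transgenic mothers, could add a diffuse background. That background would have to rival strongly enhanced expression to erase the contrast, which is unlikely with a weakened promoter, and it would not create sharp domains matching the neighbouring enhancer.

The lines near neural enhancers should therefore show brighter, reproducible GFP in those enhancers' territories, such as particular regions of brain, spinal cord or retina, possibly over a faint general background. Patterns should be consistent across clutches within a line but differ between lines according to the enhancer trapped. The lines far from enhancers should show only basal expression, typically weak and widespread or barely detectable, without consistent neural enrichment. The first group is where the useful tissue markers should be found.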